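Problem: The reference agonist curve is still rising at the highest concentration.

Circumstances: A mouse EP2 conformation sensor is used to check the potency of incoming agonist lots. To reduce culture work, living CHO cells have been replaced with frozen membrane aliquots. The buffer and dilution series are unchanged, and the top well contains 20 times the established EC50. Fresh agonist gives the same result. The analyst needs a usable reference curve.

Likely cause: The series is too dilute for membranes. Breaking cells often lowers prostanoid receptor affinity, and neither an unamplified readout nor an identical buffer protects against this. Allow for an EC50 roughly 10 to 30 times the live-cell figure.

Remedy:

1. Prepare the agonist at 0.3, 1, 3, 10, 30, 100, 300 and 1,000 times the cellular EC50, if solubility allows. This reaches about 97% of maximum even after a 30-fold shift.
2. Verify that the response levels off before defining 100%. Scaling to an unsaturated top well makes the agonist look too potent.
3. Establish a separate reference EC50 for membranes, and compare lots within that preparation. Applying the live-cell specification could reject good material.
4. If the curve is nearly flat, examine the raw baseline and amplitude. The sensor may already be active in fragments, in which case extra agonist may not help.

Limits: Laboratories have not consistently found this loss, and applying it to a mouse receptor in CHO membranes is an extrapolation. Check it by testing cells and membranes together from one agonist stock.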